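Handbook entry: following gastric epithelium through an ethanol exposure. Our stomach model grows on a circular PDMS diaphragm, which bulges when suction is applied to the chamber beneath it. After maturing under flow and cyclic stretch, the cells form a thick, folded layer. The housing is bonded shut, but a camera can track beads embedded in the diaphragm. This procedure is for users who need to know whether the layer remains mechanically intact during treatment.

Time the diaphragm's recoil and compare it with the same device stripped of cells. Bulge size is a poor guide because PDMS supplies nearly all the stiffness. Tissue too soft to alter the bulge can still lengthen recoil by roughly half, apparently by adding damping.

1. **Confirm that steady strain is linear in pressure.** The standard linear solid model behind the fit requires this.
2. **Hold about 10% stretch until steady, then vent abruptly.** The pump controls load, so you obtain the retardation time, τ_c. A relaxation time would require fixed strain.
3. **Film at ten or more frames per second for at least five seconds.** This suits time constants near one second. Check focus throughout, because the beads move vertically.
4. **Convert bead spacing to strain and fit ε(t) = ε_rest + A·exp(−t/τ_c).** Here ε_rest is resting strain and A is the decaying amplitude. Allow for curvature, exclude any instantaneous jump and inspect the residuals, since a poor fit makes τ_c misleading.
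5. **Repeat during exposure, alongside untreated devices.** Healthy tissue should hold steady, so these controls reveal drift.
6. **Trypsinize for about an hour, confirm cell removal and remeasure.** Leave every tube and valve unchanged. This baseline is essential because it captures both the PDMS response and pneumatic lag.
7. **Report τ_c against that baseline.** A fall toward it suggests damage, provided the change exceeds scatter between releases and devices. The value describes the whole assembly and cannot give the tissue's Young's modulus.

Results are mixed across labs, so validate each diaphragm design against junction imaging. If seeded and stripped devices match, check tissue maturity and whether slow venting hides the difference.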